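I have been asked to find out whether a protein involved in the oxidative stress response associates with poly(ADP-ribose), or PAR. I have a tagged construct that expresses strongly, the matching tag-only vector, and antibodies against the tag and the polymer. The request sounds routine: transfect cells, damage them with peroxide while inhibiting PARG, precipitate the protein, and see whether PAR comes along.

A signal here arises only when the cells make PAR for my protein to carry down. Overexpression could suppress that supply, as excess CHD6 does despite PARG inhibition, so a real binder could look negative. I'll therefore start by comparing total PAR in fusion and tag-only cells after an hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction holds, I can immunoprecipitate. If it collapses, I'll incubate extracts with biotin-PAR on streptavidin beads, wash, and blot for the tag, including biotin-only beads, tag alone and a known binder as controls.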